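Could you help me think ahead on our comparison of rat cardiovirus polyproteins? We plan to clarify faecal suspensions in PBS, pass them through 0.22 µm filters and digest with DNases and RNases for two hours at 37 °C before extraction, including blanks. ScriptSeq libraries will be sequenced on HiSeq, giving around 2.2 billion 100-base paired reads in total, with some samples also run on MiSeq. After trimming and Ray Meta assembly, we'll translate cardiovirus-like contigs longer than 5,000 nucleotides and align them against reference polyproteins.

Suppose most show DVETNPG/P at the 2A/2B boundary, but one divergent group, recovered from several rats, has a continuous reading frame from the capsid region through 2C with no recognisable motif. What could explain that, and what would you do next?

The likeliest explanation is a divergent lineage that really lacks the usual StopGo, or ribosome-skipping, element at 2A/2B. It may separate these proteins by proteolysis, with 3C the first candidate, or leave them fused. I would describe the group as lacking a recognisable motif and investigate how that junction is processed.

Could short-read assembly have dropped the motif? It would have to remove or scramble the same stretch in several rats, preserve the reading frame each time, and spare the other cardioviruses handled by the same pipeline. The motif takes only 24 nucleotides, so individual 100-base reads span it with substantial flanking sequence. A coverage gap would normally break the contig, and random indels would usually shift the frame. Assembly error is therefore a poor explanation for this pattern.

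Absence is also biologically reasonable. The 2A region is among the most variable parts of picornavirus genomes, and many members of the family process their polyproteins without StopGo. Skipping tolerates some variation upstream, but depends strongly on the terminal NPGP, so a junction with no trace of that core is unlikely to work this way.

Next, align the region using VP1 and the conserved parts of 2B and 2C as anchors, search the whole polyprotein for a displaced NPGP, and look for candidate 3C sites, such as Q/G or Q/S, conserved within the group. Build separate P1, 2C and, where covered, 3D trees to see whether this is one distinct lineage or whether recombination replaced the region.

Then translate the junction between two reporters in vitro, alongside a canonical cardiovirus junction and an inactive motif control. I would expect mainly fused product from the divergent sequence. If that product is cut by the group's own 3C, but not by catalytically inactive 3C, you would have good evidence for proteolytic separation.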